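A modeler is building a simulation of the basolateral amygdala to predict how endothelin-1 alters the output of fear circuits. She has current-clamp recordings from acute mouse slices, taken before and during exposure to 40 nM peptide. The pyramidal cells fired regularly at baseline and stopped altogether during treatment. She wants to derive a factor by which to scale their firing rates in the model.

Write the measured rate schematically as F = F₀ × N × V, where F₀ is baseline, N is the neuronal factor and V represents disturbance from constricting vessels. From about 1 nM, V can approach zero, so silence reveals nothing about N. Only when V = 1 does N = F/F₀.

She must therefore record again below the vascular threshold, near 200 pM, and use that ratio, expecting partial suppression. Since this threshold is thinly documented, she should verify unchanged vessel width and 30 minutes of stable recording.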